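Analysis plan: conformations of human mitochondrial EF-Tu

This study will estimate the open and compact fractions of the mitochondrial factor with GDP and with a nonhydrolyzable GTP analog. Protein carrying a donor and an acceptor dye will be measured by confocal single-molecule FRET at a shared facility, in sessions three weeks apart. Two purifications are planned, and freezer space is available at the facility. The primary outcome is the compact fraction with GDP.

Sample handling. The primary analysis will use protein labeled shortly before each session and transported on ice in the dark. Frozen portions will serve only as backups. Labeled bacterial EF-Tu can unpredictably develop a population at efficiencies of 0.9–1 on thawing, despite flash-freezing in glycerol. A similar population would inflate our primary outcome, although susceptibility of the mitochondrial protein is unknown.

Reference. We will record replicate never-frozen histograms after equilibration with each nucleotide. The GDP replicates will define the normal fraction of doubly labeled molecules above 0.9 and its variation.

Acceptance. Every session and every thawed aliquot will begin with a GDP measurement. An increase beyond the fresh variation will exclude that sample and trigger new labeling. Passing will qualify only the tube tested. The same rule will govern protein held on ice, whose shelf life is unknown. We will not rescue samples by trimming high-efficiency bursts, which include real compact molecules.

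Reporting. We will verify the response to the analog, and report at least three measurements covering both purifications, with each sample's storage history.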